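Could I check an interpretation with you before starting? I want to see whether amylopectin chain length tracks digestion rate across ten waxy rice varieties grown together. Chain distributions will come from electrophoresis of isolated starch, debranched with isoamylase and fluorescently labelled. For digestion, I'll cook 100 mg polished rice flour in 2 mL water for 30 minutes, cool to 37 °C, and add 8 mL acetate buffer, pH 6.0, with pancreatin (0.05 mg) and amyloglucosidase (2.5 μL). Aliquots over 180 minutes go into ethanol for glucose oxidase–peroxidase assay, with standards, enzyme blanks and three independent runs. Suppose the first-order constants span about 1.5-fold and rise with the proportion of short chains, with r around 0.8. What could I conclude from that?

Digestion assays of this kind are easiest to interpret with purified starch, where the enzymes have free access to the substrate. Flour also contains protein, roughly 7–9% in polished rice, so I would first ask whether that could shield starch differently among your varieties. It can matter in intact grains or a continuous gluten network. Rice protein, though, lies mostly in discrete bodies, milling has broken much of the cell structure, and waxy granules swell and rupture readily when cooked for 30 minutes in twenty parts water. To explain your result, protein would have to change rates by tens of percent and also track chain length across varieties grown together. A small contribution is plausible, but that much is unlikely in a well-dispersed paste.

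The method also relies on glucose appearance reflecting starch breakdown. Your pancreatin dose is low, and amyloglucosidase is above its optimum pH, so the constants probably reflect both enzymes, including the latter's attack on chain ends. That limits comparison with digestion in the gut. However, every variety meets the same mixture, and a response to branching is still an effect of amylopectin structure, so your comparison holds.

You could conclude that, among these ten waxy varieties, a higher proportion of short amylopectin chains is associated with faster in vitro digestion of cooked flour. The near absence of amylose and the shared growing conditions remove two major competing explanations. An r of 0.8 corresponds to p of about 0.005 and about 64% of the variance, although its 95% interval is wide, roughly 0.35–0.95. A structural contribution is the likeliest reading, but the correlation cannot separate chain length from related features such as branch density, or establish the glycaemic response to whole cooked grains. I would go ahead as planned.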